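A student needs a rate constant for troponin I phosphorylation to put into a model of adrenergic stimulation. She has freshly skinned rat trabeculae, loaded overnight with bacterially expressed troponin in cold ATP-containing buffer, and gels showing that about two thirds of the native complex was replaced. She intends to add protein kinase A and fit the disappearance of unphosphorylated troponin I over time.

Most people would fix the starting point by dilution, multiplying native phosphorylation by the unreplaced third. Yet the full balance is:

Starting phosphate = native phosphate remaining + phosphate added overnight.

The last term probably comes from retained kinases, which have ATP and fresh substrate for hours. Even at 4 °C without added cAMP, the sum can be around 0.9 mol Pi/mol. In the model U(t) = U(0) × exp(−kt), overstating the initial unphosphorylated fraction U(0) inflates k.

Only phosphate removal after exchange clears both terms. Wash three times in ATP-free rigor buffer, then three times in EGTA-free rigor buffer with 1 mM MnCl₂. Incubate there with 3,000 units/mL lambda phosphatase for an hour at room temperature. After three ten-minute washes in relaxing solution, start the time course immediately.

Evidence for the overnight term is limited, so compare treated and untreated samples on Phos-tag blots, aiming below 0.1 mol Pi/mol after treatment. Fit with the measured U(0), and follow a control without added kinase to detect drift.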